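Seeing few neurons in a stained slab of brain, you might decide that few were there. But Golgi-Cox staining takes weeks, and thawed, unfixed human tissue digests itself when warm. Stain it in ice water and many more appear.

You could misjudge an egg similarly. Residues of the drug metronidazole fade over weeks of refrigeration, for unknown reasons, so a contaminated egg can test negative. These cases share a pattern, in which the target disappears before we look.

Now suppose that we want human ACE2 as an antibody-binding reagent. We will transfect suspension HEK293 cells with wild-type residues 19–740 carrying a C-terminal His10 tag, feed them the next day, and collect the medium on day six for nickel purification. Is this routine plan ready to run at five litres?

Our target is the tag, and its wait is six days. Like the brain, the product brings its own enzyme, for ACE2 removes C-terminal residues. We could recover little and wrongly blame transfection, and we cannot put a growing culture on ice.

In insect cells, this protein is secreted normally but loses much of its tag, probably to its own active site. HEK293 cells may differ, so run a small pilot first and blot with anti-ACE2 and anti-His. If the first is strong and the second weak, introduce T371W to block the substrate pocket, and repeat the pilot. In Sf9 cells, that mutant gives about 10 mg/L, while saving the tag with EDTA gives 1 mg/L or less.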